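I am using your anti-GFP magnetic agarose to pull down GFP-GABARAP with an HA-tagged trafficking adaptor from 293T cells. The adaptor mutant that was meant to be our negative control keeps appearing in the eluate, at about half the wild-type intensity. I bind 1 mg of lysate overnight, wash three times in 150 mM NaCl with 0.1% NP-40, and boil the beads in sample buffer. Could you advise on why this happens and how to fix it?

The likeliest cause is nonspecific carryover, since overnight binding encourages sticking and boiling releases everything on the beads. To check, run both adaptors against GFP alone and GFP-GABARAP, with inputs on the same blot.

1. If the mutant appears with GFP alone, it is background. Clear the lysate at 20,000 g for 15 minutes, preclear on control agarose, and bind 300 to 500 µg for one hour at 4 °C. Wash five times with 300 mM NaCl and 0.2 to 0.5% NP-40, moving the beads to a fresh tube for the last wash. Return to 150 mM if the wild-type signal fades.
2. If it appears only with GFP-GABARAP, overexpression may be supporting residual binding. Transfect three- to fivefold less DNA and match the inputs. For a LIR mutant, change both the aromatic and hydrophobic core positions to alanine, and look for a second motif. Even double-alanine mutants can retain binding, possibly through flanking contacts. If the motif is outside a folded domain, also try deleting roughly positions −1 to +8, counting the aromatic residue as 0, and check expression and localisation.
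3. If specific binding persists, the mutant may be bridged by endogenous adaptor or another partner. Try adaptor-depleted cells, and use GABARAP Y49A/L50A to test dependence on the LIR docking site.

Quantify HA relative to recovered GFP-GABARAP on unsaturated exposures, as a saturated wild-type band understates the difference. Should the result remain ambiguous, a pull-down with purified proteins will show whether the mutation abolishes direct binding. Before functional assays, test your control against all six LC3/GABARAP paralogs, since it can lose one and keep others.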